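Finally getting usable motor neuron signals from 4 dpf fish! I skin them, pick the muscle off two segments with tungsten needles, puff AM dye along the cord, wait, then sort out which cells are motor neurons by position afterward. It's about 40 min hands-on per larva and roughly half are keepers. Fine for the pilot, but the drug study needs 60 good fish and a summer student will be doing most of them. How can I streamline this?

I'd stop after skinning and bathe the intact muscle in AM dye. That loads most local motor neurons and few other cells, probably through their axons, so you skip the muscle picking, the puffing and most of the sorting. Your current method would need about 120 larvae and 80 hours, probably more in a beginner's hands.

1. Dissolve 50 µg of Calcium Green-1 AM in 20 µl of Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's.
2. Anesthetize in 0.02% tricaine and peel the midbody skin from both sides.
3. Soak for a full hour in the dark, then wash well. Stagger the fish so some load while you image others.
4. Screen for good circulation and distinct somata.
5. Paralyze as usual, mount several per dish in low-melting agarose, wash out the tricaine, and confirm a response to a standard stimulus before adding drug.

Try one or two batches alongside your present method before committing. Selectivity may vary with the dye, so check yours against a red backfill or motor neuron reporter. Also recheck the drug's dose and wash-in time, because intact muscle and agarose can slow its entry. If penetration is poor, free the tail from the agarose.

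If loading is poor or you need surer identity, backfill at 3 dpf. Inject about 1 nl of 10% Calcium Green-1 dextran or Cal-520 dextran (10,000 MW) into one or two ventral myotomes near the vent in 20 to 30 anesthetized larvae, staying clear of the cord. Let them recover overnight in the dark at 28°C. It takes a few minutes per fish, but labels fewer cells and injures some axons. Injecting AM dye into the cord through the muscle gives many cells, interneurons included.

If you can obtain a motor neuron GCaMP line, that's easiest of all, though raising your own breeders takes about three months, so ask for adults or embryo shipments.

Give the student a week or two of practice and written keeper criteria. Run drug and vehicle fish each day, blinded and across at least three clutches, and count fish as your replicates.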